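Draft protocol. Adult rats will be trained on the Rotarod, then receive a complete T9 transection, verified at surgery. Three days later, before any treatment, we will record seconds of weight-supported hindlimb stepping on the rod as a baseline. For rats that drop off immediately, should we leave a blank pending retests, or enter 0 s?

Comments. A test with an additional hurdle can hide something that is really there, as when a copper pump escapes staining because it is spread through the cell instead of concentrated. On the rod, the hurdle is willingness. Contused rats that could step may decline to try, which justifies recording attempts separately.

There must be some ability to hide, however. Three days after complete transection, an untreated adult rat cannot take weight-supported hindlimb steps, however hard it tries. Zero is the true value, and blanks would discard it.

1. Test each rat as planned.
2. Enter 0 s for immediate drops, without retesting.
3. Include every zero in the baseline.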